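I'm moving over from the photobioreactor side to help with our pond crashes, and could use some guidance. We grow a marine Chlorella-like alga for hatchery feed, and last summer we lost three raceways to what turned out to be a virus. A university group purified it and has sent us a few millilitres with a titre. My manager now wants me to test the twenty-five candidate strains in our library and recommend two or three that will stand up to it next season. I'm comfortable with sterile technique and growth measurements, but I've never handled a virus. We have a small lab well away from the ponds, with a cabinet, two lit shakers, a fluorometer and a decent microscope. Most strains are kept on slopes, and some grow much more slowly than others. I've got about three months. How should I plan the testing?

Screen in liquid, then challenge the survivors harder.

1. Spend a month growing the strains in production medium. Keep the virus dark at 4 °C, amplify it on your pond strain, filter at 0.45 µm and titre by endpoint dilution.
2. Next, challenge triplicate growing cultures at about 10^5 cells per ml with one infectious unit per cell. Include uninfected partners and the pond strain, batching by growth rate. Follow fluorescence for two weeks, or three for slow growers.
3. Finally, rechallenge survivors at tenfold the dose under pond conditions. Test their filtrates on the pond strain after several subcultures, rejecting carriers. Some algae lyse only on plates, so check yours by spotting virus dilutions on lawns in 0.15% agarose, if they grow in it. Separate plaques after a week or so reveal susceptibility. Prefer strains that withstand both formats.

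Choose unrelated strains with good growth and feed value, since next year's virus may differ. Reserve one shaker for clean cultures, bleach all waste, and never visit the ponds after handling virus.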